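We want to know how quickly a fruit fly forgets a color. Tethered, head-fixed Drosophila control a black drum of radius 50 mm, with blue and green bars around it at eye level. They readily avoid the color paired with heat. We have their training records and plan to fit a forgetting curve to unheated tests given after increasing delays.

The usual approach takes heat avoidance as proof of learning and fits the decay. However, escaping heat requires no memory, and eye-level bars on black can leave almost none to measure.

Each test yields PI = (safe time − punished time)/total time. Suppose PI(t) = M × exp(−t/τ). As initial memory M approaches zero, every τ predicts the same flat line, so the forgetting time cannot be recovered.

M appears to depend on retinal elevation, for unknown reasons, and for color on black it is greatest near +20°. A point at height h above the eye, on a drum of radius R, has elevation arctan(h/R). Upward head pitch p lowers its frontal retinal elevation to approximately arctan(h/R) − p.

Level each head under a scaled eyepiece so that p = 0, giving h = R × tan(elevation). Bars spanning +10° to +30° then extend from 8.8 to 28.9 mm above the eye. Move the bars, because head tilting barely shifts lateral images.

This optimum rests on one strain and apparatus, so confirm immediate heat-off memory before collecting delays and fitting τ.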